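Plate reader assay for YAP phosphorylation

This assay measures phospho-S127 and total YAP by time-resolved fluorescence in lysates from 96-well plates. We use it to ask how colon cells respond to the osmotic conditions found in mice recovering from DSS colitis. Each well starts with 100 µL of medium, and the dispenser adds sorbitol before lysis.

1. Dispense 11 µL of 1 M sorbitol in medium, giving controls plain medium. The resulting 0.1 M matches the colon's rise of roughly 100 mOsm/kg.
2. Lyse at 20 minutes. Expect less phosphorylation, mediated by OXSR1 and apparently independent of NLK, and confirm increased target transcripts separately.
3. Never widen the assay window with extra sorbitol. Conventional doses of 0.2 M upward increase phosphorylation, modeling the opposite response.
4. Include 0, 0.05, 0.1, 0.2 and 0.4 M columns to check the reversal, since laboratories have obtained mixed results.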